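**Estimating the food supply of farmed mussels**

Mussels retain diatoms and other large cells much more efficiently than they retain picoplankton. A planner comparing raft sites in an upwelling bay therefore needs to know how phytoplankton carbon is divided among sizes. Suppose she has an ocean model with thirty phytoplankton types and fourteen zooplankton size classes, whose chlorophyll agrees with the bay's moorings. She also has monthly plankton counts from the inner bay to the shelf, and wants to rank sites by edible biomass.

Her ranking can depend heavily on how the modeled zooplankton behave when food is sparse. Models commonly weaken grazing at low prey levels, creating a refuge. If that refuge is the same for every grazer, picoplankton can take over and diatoms can become the rarest group, even in rich water. The probable explanation is that the strongest nutrient competitors receive too much shelter. The moorings would not reveal this, because total chlorophyll can remain realistic.

The essential change, made before any other calibration, is to let larger grazers require more food before they begin eating. For a zooplankton class of body volume V in µm³, define

T = a·V^0.27,

with T in mmol C/m³ and a initially 0.012. A grazer of 10³ µm³ then starts feeding near 0.08, whereas one of 10⁸ µm³ waits until about 1.7. Tiny cells are eaten early, and diatoms have room to bloom.

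Next, obtain that class's available food F by adding up all its prey, each weighted by size preference. The surplus is X = max(F − T, 0), and ingestion per unit grazer biomass is

g = gmax·X/(X + k)·(1 − exp(−ΛX)),

where gmax is the maximum rate, k is the half-saturation constant and Λ is 1 m³/mmol C. Distribute this intake over the prey according to their contributions to F.

Run three otherwise identical versions: one with a = 0.012, one with a = 0.025 to favor larger plankton, and one with a common threshold. Convert the monthly counts to carbon. Rank sites with the version that best reproduces the gradient in group biomass, the seasonal sequence and the ratio of zooplankton to phytoplankton carbon.

This local check is necessary because the scaling has narrow modeling support and is experimentally unconfirmed. It may also reduce zooplankton diversity and fail to sustain the very largest diatoms, so sites where those cells abound deserve particular caution.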